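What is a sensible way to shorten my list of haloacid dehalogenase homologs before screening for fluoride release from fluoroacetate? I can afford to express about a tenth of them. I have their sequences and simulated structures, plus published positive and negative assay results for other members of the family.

Rank them with a classifier trained on the assayed enzymes' entire sequences. Specificity partly resides outside the active site, notably in the C-terminus, and neither simulated halide-pocket compactness nor clade reliably identifies defluorinators. Align everything with the termini retained, one-hot encode variable positions, and fit a 1,000-tree random forest. Check it on withheld sequence clusters against a nearest-homolog baseline, choosing for diversity if neither predicts well. Otherwise, express mostly diverse candidates scoring above about 0.8. Validation is still limited, so assay a few lower scorers too.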